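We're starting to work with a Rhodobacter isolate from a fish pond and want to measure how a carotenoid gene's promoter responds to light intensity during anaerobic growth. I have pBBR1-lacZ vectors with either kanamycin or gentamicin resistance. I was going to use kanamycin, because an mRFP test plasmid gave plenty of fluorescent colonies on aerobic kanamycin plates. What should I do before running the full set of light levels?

Compare both markers with your actual lacZ fusion under illuminated, anaerobic conditions. Red colonies cannot show that a different plasmid will persist there. In Rhodopseudomonas palustris CGA009, gentamicin is the default because changing cargo or origin can leave kanamycin-grown cultures largely without plasmid. Its advantage in phototrophic maintenance is only inferred, and your species needs its own choice of drug and dose.

1. Find inhibitory doses for the untransformed isolate and note how long arrest takes. Spread treated cells on plain medium and wait ten days. Favor the drug that acts quickly and leaves no survivors.
2. Block transcription from the marker into lacZ with a terminator, or turn the cassette around.
3. Grow independent transformants and revived stocks to mid-exponential phase at your lowest and highest light levels, then extract total DNA.
4. Run qPCR with standard curves showing 90–110% efficiency. Divide marker copies by copies of a gene confirmed to occur once in your isolate's chromosome.

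Give that ratio the most weight. If it falls below one, switch markers before adding more antibiotic. If kanamycin passes, you can keep it.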